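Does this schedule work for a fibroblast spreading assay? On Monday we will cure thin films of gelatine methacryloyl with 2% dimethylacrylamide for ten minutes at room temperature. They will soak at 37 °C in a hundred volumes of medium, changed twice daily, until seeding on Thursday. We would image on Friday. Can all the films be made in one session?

A short cure can leave much of a toxic ingredient loose inside an apparently finished solid. With dimethylacrylamide, that kills embedded cells, particularly when they are warmed before it has washed out. But cells and free monomer have to meet, and yours arrive on Thursday. A small, water-soluble molecule leaves a thin film within minutes to hours, so three days of large medium changes will have cleared it. Warmth only speeds that diffusion.

Make them all on Monday, curing and soaking as planned. Assign films to groups at random, seed at one density, and image on Friday at a fixed time after seeding.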